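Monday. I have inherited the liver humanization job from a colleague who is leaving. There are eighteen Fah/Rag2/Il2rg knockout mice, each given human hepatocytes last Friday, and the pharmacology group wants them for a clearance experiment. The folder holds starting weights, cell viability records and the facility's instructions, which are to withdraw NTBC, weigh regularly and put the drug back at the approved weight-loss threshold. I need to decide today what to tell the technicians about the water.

Can I trust the scales to prompt rescue in time? I couldn't with Fah-deficient rats, whose weight reflects liver damage poorly and who last only around ten days off NTBC. They need a calibrated calendar, such as seven days at 0.2 mg/L alternating with four at 5 mg/L. But my animals are mice, which decline over a month or two, and weight-guided cycling works for them. I'll keep the existing instructions and ask the technicians to restore NTBC at the threshold, or sooner if a mouse looks ill.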